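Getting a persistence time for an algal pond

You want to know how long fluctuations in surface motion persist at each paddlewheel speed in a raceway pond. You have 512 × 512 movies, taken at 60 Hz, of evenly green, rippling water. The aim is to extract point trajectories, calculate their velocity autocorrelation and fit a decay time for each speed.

Secure the trajectories before fitting anything. Default Kanade-Lucas-Tomasi tracking can hop between similar, changing ripples, and those false hops weaken the correlation you want to fit. Shrinking the window invites more mismatches.

Enlarge it to about 129 × 129 pixels to cover many ripples, and use a single pyramid level to keep matches close. Allow 8 pixels of forward-backward error, or most tracks may be rejected.

Support for these numbers is qualitative, so replay some tracks over the movie and check for isolated velocity spikes before trusting the decay time.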